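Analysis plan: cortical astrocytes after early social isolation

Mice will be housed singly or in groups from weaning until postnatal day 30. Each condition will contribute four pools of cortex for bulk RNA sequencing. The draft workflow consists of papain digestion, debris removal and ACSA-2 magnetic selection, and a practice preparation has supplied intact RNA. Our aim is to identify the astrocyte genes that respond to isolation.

A quick analysis could credit astrocytes with expression changes from O4-positive oligodendroglia, which may constitute a third of this preparation. We will therefore remove cells bound by anti-O4 beads on one column, and only then label the flow-through and washes with ACSA-2 beads. We anticipate roughly 85% astrocytes instead of 60%. Because support for those estimates is limited, we will first stain matched depleted and undepleted samples. Residual O4 staining will be recorded for both conditions, with depletion repeated if it substantially exceeds 5–10%. Myelin hits will remain provisional pending in situ hybridization.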